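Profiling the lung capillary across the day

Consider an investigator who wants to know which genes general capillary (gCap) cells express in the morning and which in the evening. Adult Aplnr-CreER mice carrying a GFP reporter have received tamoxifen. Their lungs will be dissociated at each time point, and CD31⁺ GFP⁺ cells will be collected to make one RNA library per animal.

Regard these samples as gCap-enriched, and refine the sort if arterial or venous RNA could change the interpretation. Around 4% of labeled cells in tissue occupy veins and arteries, even large ones. Microscopy may miss the finest branches, and the purity of the sort has not been measured. Capillary markers offer no guarantee, because labeled venules also express Gpihbp1. Before assigning a rhythm specifically to gCap cells, pilot an additional CD157⁻ Kit-high gate. Adopt it only if transcripts not used for sorting, such as Slc6a2 and Gja5, fall relative to the original population.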